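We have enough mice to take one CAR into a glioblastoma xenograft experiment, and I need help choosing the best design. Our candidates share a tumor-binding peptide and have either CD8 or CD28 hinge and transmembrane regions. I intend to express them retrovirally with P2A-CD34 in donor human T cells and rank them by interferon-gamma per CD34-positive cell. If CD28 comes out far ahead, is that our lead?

See both receptors on a blot before committing mice. In this format, one otherwise functional CD8-hinge peptide CAR is poorly expressed while CD34 staining looks fine, so your ranking could mistake lost expression for bad design.

Probe equal protein from both actual cultures with anti-CD3ζ, using similar CD34-positive fractions and an untransduced control. The CAR runs above the cells' own CD3ζ. Comparable bands support your normalization. If one candidate has little CAR, retest both without the marker cassette and choose your lead from those results.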